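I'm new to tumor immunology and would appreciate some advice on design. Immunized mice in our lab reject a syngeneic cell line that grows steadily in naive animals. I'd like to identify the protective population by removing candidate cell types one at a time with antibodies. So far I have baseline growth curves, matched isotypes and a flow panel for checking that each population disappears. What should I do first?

Put the tumor cells through the cytometer first. A cell line can display markers foreign to its tissue of origin, and an antibody that reduces its growth may disguise the protection you have just removed. Your isotypes and depletion checks would all look fine.

Test every depleting clone on the stock you will inject and on tumor harvested from untreated animals. Gate on live tumor cells, block Fc receptors, and include isotype staining and splenocytes. Also compare each antibody with its isotype in unimmunized mice to reveal effects unrelated to immunization.

Wherever the tumor stains, study that population another way. You could delete the target from the line and recheck growth, rejection and antibody sensitivity. For T cells, you could transfer negatively selected immune cells with or without the subset. Genetically deficient hosts are also possible, although priming changes too. Validate whichever you choose, and don't count on early dosing, because antibody can last until implantation.

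Wherever the tumor is negative, go ahead with immunized and control mice under both antibody and isotype. The amount by which depletion narrows their gap in mean log burden estimates that population's contribution.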